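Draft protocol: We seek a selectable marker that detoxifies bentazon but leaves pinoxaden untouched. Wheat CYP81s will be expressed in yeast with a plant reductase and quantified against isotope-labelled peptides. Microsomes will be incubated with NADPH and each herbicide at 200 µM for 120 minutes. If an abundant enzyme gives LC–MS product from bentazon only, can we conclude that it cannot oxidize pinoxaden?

Comments: A dead preparation would be the obvious fear, but bentazon turnover would rule that out.

However, selectivity is being inferred from silence under one set of conditions. An assay that reveals some reactions better than others makes a broad catalyst look narrow.

Some wheat CYP81s yield nothing from pinoxaden in microsomes, yet oxidize a little in cultures, possibly through longer exposure. You could thus choose a marker with the activity you meant to avoid. Neither format is universally safer, as nicosulfuron can show the reverse and should start in microsomes. Before claiming selectivity:

1. Validate each format with a known pinoxaden oxidizer, where available.
2. Unless microsomes pass that test, feed pinoxaden to induced cultures of every negative for 24 hours, abundant enzymes included.
3. Treat empty-vector yeast identically.
4. Compare supernatants by LC–MS, counting even small confirmed products above background as turnover.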